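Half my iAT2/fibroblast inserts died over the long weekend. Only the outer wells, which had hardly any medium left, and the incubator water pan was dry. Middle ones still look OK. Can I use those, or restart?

You can probably keep the middle ones. The dry pan explains the pattern, since edge wells evaporate first. The survivors may still have sat in concentrated medium, though, so I'd use them for expansion or pilots and start a replacement set for anything quantitative.

1. Measure the medium left in the middle wells before feeding. As a rough guide, under 10% loss is reassuring, while over 20%, or shrunken gel, means meaningful osmotic stress.
2. Give them fresh, warm medium today, and remove the dead inserts.
3. Clean and refill the pan with sterile water, and check temperature and CO2, since some sensors misread in dry air.
4. Photograph them now and again in two to three days. Keep those with bright, growing spheres and healthy fibroblasts, and discard any turning dark or collapsing.
5. Before using them, check your SFTPC reporter or qPCR, because stressed iAT2s can lose identity while looking fine. Compare with a healthy coculture of the same age, since fibroblasts such as MRC5 can themselves lower SFTPC.

Restart outright if they stall, SFTPC drops below that control, or the losses have removed your controls. If frozen stock is scarce, passage the best survivors (feeder-free if your line normally grows that way, otherwise onto fresh fibroblasts) and use the next generation. Flag any data from this plate.

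Next time, fill the outer wells with sterile PBS, keep inserts in the middle, and top up both medium and pan before a long weekend.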